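Can a more forceful treatment undo its own purpose? Clinical laboratories spin blood to remove platelets, which inflate measurements of the plasma lipid sphingosine 1-phosphate. A moderate spin gives the lowest reading. A longer, harder one nudges it back up, possibly because tightly packed red cells release their own supply.

Microbiologists meet a similar reversal when they use ultraviolet light to induce mutations. Some soil and water bacteria produce many mutants at a low dose and hardly any extra at a high one, probably because too few survive. In both cases, a treatment that helps at first becomes counterproductive.

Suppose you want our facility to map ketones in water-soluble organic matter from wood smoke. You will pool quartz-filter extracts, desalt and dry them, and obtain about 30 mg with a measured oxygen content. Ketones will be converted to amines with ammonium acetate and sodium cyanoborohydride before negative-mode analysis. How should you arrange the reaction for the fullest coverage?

You have a treatment strength to choose, and the strongest need not work best. Reagent dose corresponds to spin force or ultraviolet exposure, and labeled molecules to clean plasma or countable mutants. An overdose could therefore hide ketones that your smoke really contains. The resemblance is only one of pattern, since nobody knows why amination declines.

In river organic matter, raising ammonium/hydride from 10/2 to 50/10 equivalents per oxygen roughly halves the nitrogen-containing signal. For smoke this is a suspicion, so please submit a pilot. Treat replicate 2 mg portions at 2/0.4, 10/2 and 50/10 for 48 hours, and include reagent-free controls, since smoke carries nitrogen of its own. Acidify for extraction in a fume hood, as hydrogen cyanide can evolve. Adopt the dose that maximizes both nitrogen-containing signal and extracted nitrogen. If coverage remains thin, try a longer reaction at that dose and monitor carbon recovery. Report the results as ketones plus aldehydes, since smoke is rich in aldehydes and both receive the same label.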